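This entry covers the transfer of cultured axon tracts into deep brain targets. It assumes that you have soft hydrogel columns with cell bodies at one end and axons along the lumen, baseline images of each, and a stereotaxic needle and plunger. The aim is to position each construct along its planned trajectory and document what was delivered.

1. Heat-seal thin tubing that just fits over the needle. An exposed bore can admit brain during descent and compress the graft. Loading flush with the tip merely makes the graft bear that load.
2. Trim the seal to 0.5 mm and slit it three times along the tubing's axis, so it vents air and can tear.
3. Try it in a gel phantom, because it must survive insertion yet yield to gentle pulling.
4. Load the graft deep end nearest the tip and fit a sterile sheath. Leave tubing to grasp above the skull and bare shaft for it to slide along.
5. Open the dura, descend fully, secure the needle, and pull the sheath up, so the bore opens only at the target.
6. Withdraw needle and sheath over an independently fixed plunger to avoid pushing the graft.
7. Collect a few brains immediately, since support is only qualitative. Immunolabel and clear 2 mm slabs, as thin sections can tear grafts, and check cell body zones and axon length against baseline.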